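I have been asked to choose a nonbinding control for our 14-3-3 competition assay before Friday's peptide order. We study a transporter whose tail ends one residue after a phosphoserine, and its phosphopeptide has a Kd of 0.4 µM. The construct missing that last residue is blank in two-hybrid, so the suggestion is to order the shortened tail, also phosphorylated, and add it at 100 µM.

That peptide would probably compete. Yeast must phosphorylate the tail, and the deletion can impair this step, whereas synthesis supplies the phosphate. I should start from 3 to 25 times the parent's Kd, giving roughly 1 to 10 µM, far below our dose and tighter than some functional native tails. That multiplier has thin support, so I will check it by titration. For the control, I will order the unphosphorylated parent. To explain the blank, I will measure phosphorylation separately, using a short kinase reaction and phosphate-affinity gels.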